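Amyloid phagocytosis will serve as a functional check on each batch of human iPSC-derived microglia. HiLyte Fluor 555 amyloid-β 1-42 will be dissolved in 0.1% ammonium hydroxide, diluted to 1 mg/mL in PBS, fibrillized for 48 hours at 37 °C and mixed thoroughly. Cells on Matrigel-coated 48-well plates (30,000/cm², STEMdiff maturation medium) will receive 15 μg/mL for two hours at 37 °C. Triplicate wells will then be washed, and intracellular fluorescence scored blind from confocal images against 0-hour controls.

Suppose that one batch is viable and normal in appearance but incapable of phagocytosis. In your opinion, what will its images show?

The dose sets the scale. Roughly 250 μL per well supplies 4 μg of amyloid to 30,000 cells, or over 100 pg each, so supply is unlikely to be limiting. One engulfed aggregate a micrometre across carries roughly 100 fg, and a competent cell could collect many in two hours, reaching picogram amounts.

Passive entry would have to approach that level to disguise a defective batch. Fibrils roughly 10 nm wide and hundreds of nanometres or more long cannot diffuse through an intact membrane, and residual monomer, a charged molecule of about 5 kDa, crosses poorly. Pinocytosis could continue, but drinking roughly 0.1–1 pL at 15 fg/pL delivers only 1.5–15 fg. Receptor-mediated endocytosis of small species could add more, although 48 hours of fibrillization at about 200 μM should leave most peptide in larger assemblies.

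External amyloid is the larger source of fluorescence. Clumps will settle and stick to Matrigel and cell surfaces, partly surviving the wash and exceeding the 0-hour background. That would mislead a whole-well measurement, but a confocal section roughly 1 μm thick can distinguish the surface from the interior of a cell body several micrometres deep. Only thin processes and flattened edges should remain ambiguous.

The defective batch should therefore show largely dark cell interiors, close to the 0-hour controls, with perhaps a few faint puncta and some bright deposits on or between cells. It will lack the abundant, bright cytoplasmic inclusions of competent microglia and, scored in sections through the cell body, should correctly fail the check.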